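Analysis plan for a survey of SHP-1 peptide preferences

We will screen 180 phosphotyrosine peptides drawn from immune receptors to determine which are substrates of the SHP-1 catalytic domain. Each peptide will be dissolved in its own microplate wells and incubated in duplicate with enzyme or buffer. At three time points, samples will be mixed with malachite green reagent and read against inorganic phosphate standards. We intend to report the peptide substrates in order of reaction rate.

The analysis will compare enzyme with buffer directly. Such a comparison can mislead on antibody-stained arrays, where dephosphorylation is inferred from reduced antibody binding and hits remain candidates until product is measured. Here the peptides are in solution and malachite green detects released phosphate, which is itself a product. There is no epitope to hide, so no masking controls or stripping washes will be included.

Absorbance will be converted to phosphate concentration using the standards on each plate. For every peptide and time point, we will subtract the matching buffer value, which accounts for free phosphate in the peptide stock. An enzyme-only blank will correct for any phosphate added with the protein, and a known SHP-1 substrate will show that the enzyme is active.

Rates will be taken from the slope of net phosphate against time, using the linear portion of each reaction and readings within the standard curve. Peptides that release phosphate above background in both replicates, increasing with time, will be reported as substrates and ranked by rate.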